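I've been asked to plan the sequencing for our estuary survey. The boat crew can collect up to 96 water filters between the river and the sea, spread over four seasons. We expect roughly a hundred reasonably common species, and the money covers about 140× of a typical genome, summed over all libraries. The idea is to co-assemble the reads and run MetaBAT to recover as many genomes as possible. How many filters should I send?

My instinct is to send all 96, but that leaves about 1.5× each. In simulated communities on a fixed budget, MetaBAT gets less accurate as the reads are split more finely. MetaGen, a multinomial mixture of raw counts, gets better, and leads by around 0.2 or more in adjusted Rand index near 1×.

I have a hunch that transformed coverage behaves badly near zero, though the older binners could simply handle extra dimensions poorly. As for the mixture's gain, my money is on extra samples making the species easier to tell apart.

For MetaBAT, then, my first try is 14 filters at 10×, contrasting in salinity and season. I'll map each library separately to the co-assembly, since pooled coverage throws those contrasts away.

If we need all 96, I'll fit the mixture:

1. I count x_ij, the reads on contig i from filter j.
2. I seed K bins by hierarchically clustering the 10–30% of contigs with the most reads, using cosine distance.
3. I compute memberships q_ik ∝ π_k ∏_j a_kj^x_ij.
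4. I update bin weights π_k ∝ Σ_i q_ik and filter proportions a_kj ∝ Σ_i q_ik x_ij, normalizing all three quantities.
5. I repeat steps 3 and 4 to convergence and give each contig its likeliest bin.
6. I keep the K minimizing BIC = −2 log L + K(P+1) log N, for likelihood L, P filters and N contigs.

I can expect only partial separation of strains, and trouble with species that rise and fall in proportion.

Labs get different results here, so I'll simulate a realistically variable estuary at 140× over 5, 10, 20, 40 and 80 samples, with a few seeds, and score both programs on precision, recall and adjusted Rand index. Unless that points elsewhere, I'm sending 14 filters.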